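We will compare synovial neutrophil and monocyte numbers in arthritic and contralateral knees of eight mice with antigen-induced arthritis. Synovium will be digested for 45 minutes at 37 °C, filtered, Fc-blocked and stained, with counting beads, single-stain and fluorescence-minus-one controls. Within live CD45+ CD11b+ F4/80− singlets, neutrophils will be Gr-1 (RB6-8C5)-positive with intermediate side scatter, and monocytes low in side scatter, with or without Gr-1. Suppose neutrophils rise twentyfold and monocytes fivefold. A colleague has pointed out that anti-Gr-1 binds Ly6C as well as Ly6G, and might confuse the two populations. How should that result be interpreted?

Following the cells from the knee, some stay in joint fluid or undigested tissue, and others die or remain on the filter. Beads correct for the fraction acquired, but not for these earlier losses. Your counts therefore describe recovered cells, although recovery would have to differ severalfold between knees to erase either rise, which is unlikely with matched processing.

At the F4/80 gate, you lose monocytes that express appreciable F4/80, including recruits maturing into macrophages. Your monocyte figure covers the F4/80-negative pool and probably understates total recruitment.

The remaining cells then meet Gr-1. Your colleague is right that it binds Ly6C, but you separate the populations by side scatter and accept monocytes with or without Gr-1. A Ly6C-bearing monocyte therefore stays in the monocyte gate unless its scatter also overlaps that of neutrophils. Activation can cause some overlap, as can neutrophil degranulation in the opposite direction, so the question is how much.

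For illustration, start with 100 of each in the control knee, becoming 2,000 neutrophils and 500 monocytes. Even if as many monocytes strayed into the neutrophil gate as stayed in their own, neutrophils would still rise fifteenfold. Conversely, explaining away the monocyte rise would require about 400 neutrophils, a sixth of them, to fall into the low-scatter gate. A few percent is more plausible and would only trim the estimate. Heavy spillover should also be visible as a very Gr-1-bright tail, since neutrophils generally stain more strongly.

I would interpret this as a real, large neutrophil influx with a smaller real increase in F4/80-negative monocytes, relative to the contralateral knee. The fold changes are approximate, with the monocyte value more sensitive to gate placement. Ly6G-specific 1A8 with a separate Ly6C antibody would sharpen them, but Gr-1 cross-reactivity does not overturn your result.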